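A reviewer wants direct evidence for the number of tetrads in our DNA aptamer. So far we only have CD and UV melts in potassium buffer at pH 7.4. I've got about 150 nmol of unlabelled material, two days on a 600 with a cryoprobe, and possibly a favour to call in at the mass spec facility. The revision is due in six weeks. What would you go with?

I'd use NMR as the main evidence, with native mass spectrometry as support.

1. Set aside 10 nmol for MS. Anneal the rest in about 280 µL of your potassium buffer with 10% D2O, giving 0.5 mM in a Shigemi tube. Check a 1D before your slot, since mixed folds would spoil the count.
2. Integrate the iminos at 10.5 to 12 ppm at two or three temperatures. Expect eight for two tetrads and twelve for three, although loop iminos can add to these. If loop cytosines could pair on an outer tetrad, their protonation exchange may hide its iminos near neutral pH, even when cold. In that case, also count on an aliquot at pH 6.5, 5.8 and 5.0, without reannealing. If iminos appear and the aromatics show the same fold, run the NOESY at that pH.
3. Give about 30 hours to a water NOESY at 200 to 250 ms. Each closed cycle of four imino to H8 contacts establishes a tetrad, which is your direct evidence.
4. Finally, freeze-dry, redissolve in D2O and record 1Ds immediately. Four persistent iminos support a central tetrad in a stack of three.

Call in the favour now, and ask for 5 to 10 µM DNA in 100 mM trimethylammonium acetate with up to 1 mM KCl. Specifically bound potassium ions usually number one fewer than the tetrads, and the mass also reveals dimers. Check that the CD matches in that buffer.

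If overlap leaves the NOESY ambiguous, the imino count, exchange and MS together still make a good case. Site-specific 15N labelling is the fallback, but order by week two.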